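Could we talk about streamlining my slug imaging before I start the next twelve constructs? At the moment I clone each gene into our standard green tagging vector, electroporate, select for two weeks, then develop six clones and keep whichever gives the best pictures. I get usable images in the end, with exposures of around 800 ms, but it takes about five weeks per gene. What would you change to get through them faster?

I'd stop screening six clones and image the selected pools. That saves time, and picking the prettiest clone risks selecting for overexpression artifacts.

- Check the vector first, since 800 ms suggests a weak signal. mNeonGreen with its C-terminus free can fade in slugs, possibly through degradation. Put it first if your protein tolerates that, or use Achilles, which works with GFP settings. Fading may not happen everywhere, so compare your current tag with a codon-optimized alternative on one previous gene, in growing cells and slugs, while you prepare the other inserts.
- Use an extrachromosomal pDM vector, which usually gives usable pools after 7 to 10 days of selection.
- Clone all twelve in parallel, electroporate in two batches, and freeze each pool.
- Once a pool gives bright slugs, mix 10 to 20% labeled cells with the unlabeled parent to reduce haze, and image slugs against a coverslip.

Expect about three weeks per batch. Include Achilles alone as a control, and if that is also dim, check your filters and objective. Save clone picking for pools that are too patchy.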